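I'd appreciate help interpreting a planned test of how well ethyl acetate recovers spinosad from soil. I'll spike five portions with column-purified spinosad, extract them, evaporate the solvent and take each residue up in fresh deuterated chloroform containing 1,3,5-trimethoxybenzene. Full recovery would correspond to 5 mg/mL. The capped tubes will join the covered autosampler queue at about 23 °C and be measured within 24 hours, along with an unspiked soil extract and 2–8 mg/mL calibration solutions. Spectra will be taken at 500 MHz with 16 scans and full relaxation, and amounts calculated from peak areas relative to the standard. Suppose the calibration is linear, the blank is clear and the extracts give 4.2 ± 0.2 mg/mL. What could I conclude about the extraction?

In a fully relaxed proton spectrum, each peak area is proportional to the number of protons producing it. Comparing spinosad with a known amount of trimethoxybenzene therefore measures how much reached the tube. At several milligrams per millilitre, spinosad is at roughly 6 mM, ample for 16 scans at 500 MHz. Your result also lies within the linear calibration, and the clear blank shows that soil components are not contributing to the chosen peaks.

Could the wait in the autosampler lower the reading? That would require appreciable breakdown within a day, for which aged, acidic chloroform or strong light would be the likely causes. Your solvent is fresh, the tubes are capped and covered at room temperature, and the calibration solutions share the queue. Slight solvent evaporation would concentrate spinosad and the standard equally, leaving their ratio unchanged. The wait should make no meaningful difference.

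You could conclude that the ethyl acetate procedure recovers about 84% of the added spinosad, since 4.2 divided by 5.0 is 0.84, with a spread of about 4 percentage points. If 0.2 mg/mL is the standard deviation of the five portions, the relative standard deviation is about 5%. That is good, repeatable recovery, within the commonly accepted range of 70 to 120%. Report it as 84 ± 4% (n = 5) for this soil and spike level, covering the whole procedure from extraction through evaporation and redissolving.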